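Staining for LC3 is meant to show whether a drug stimulates autophagy, the cell's recycling process. However, autophagy both makes and consumes this marker. In cells that already recycle briskly, an effective drug can lower LC3, and a good batch may be rejected.

Mass spectrometry of cellular uridine is meant to measure uptake. Yet blocking background transporters more thoroughly can raise the control reading, possibly by keeping uridine from leaving. Each assay credits one process with a level that two processes set.

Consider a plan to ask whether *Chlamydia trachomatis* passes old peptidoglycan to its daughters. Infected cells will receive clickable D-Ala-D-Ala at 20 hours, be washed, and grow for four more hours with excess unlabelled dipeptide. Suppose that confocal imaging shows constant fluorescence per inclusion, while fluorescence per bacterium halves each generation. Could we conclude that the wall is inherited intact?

The argument treats a constant quantity as the same material, although matched supply and removal also give constancy. Like LC3, wall label is being both made and destroyed. Like uridine, it has a source inside the cell. Division then halves each bacterium's share whether the wall is preserved or rebuilt, so inheritance would be claimed without evidence.

*Chlamydia* in fact keeps incorporating retained probe after washing, and competitor barely interferes, so rapid turnover goes unseen. To separate the explanations, chase with 125 µM MP265, a reversible inhibitor, after verifying that it prevents labelling. Sample repeatedly over an hour beside vehicle, counterstaining to exclude bacterial loss. Preserved wall would stay bright, but expect most signal to vanish within 30 minutes. Then remove the inhibitor and fix after 30 and 60 minutes without probe. Any label that reappears was incorporated after the pulse.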